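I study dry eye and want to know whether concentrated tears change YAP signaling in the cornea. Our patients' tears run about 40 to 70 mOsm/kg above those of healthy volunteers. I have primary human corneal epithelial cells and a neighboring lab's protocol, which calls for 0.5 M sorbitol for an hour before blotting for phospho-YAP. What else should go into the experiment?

The band you measure reflects Hippo kinase activity, which osmotic stress can push either way. Sorbitol at 0.2 M or more activates LATS and increases YAP phosphorylation. A 20 minute exposure to 0.1 M, roughly the rise in mouse colon healing after DSS, can instead decrease it and switch on target genes. Your protocol could thus give the opposite answer from a dose resembling tears.

Start by subtracting healthy from patient osmolality and adding that many millimoles of sorbitol per liter, here 40 to 70 mM. Alongside that condition, run 0, 50, 100, 200 and 400 mM at the same confluence, lysing everything at 20 minutes. Normalize phospho-S127 and phospho-S381 to total YAP, and measure CTGF and CYR61 RNA. Explore longer exposures separately, since dry eye is chronic.

If phosphorylation drops, test whether deleting OXSR1 prevents it. NLK knockdown should make little difference.

Treat the direction as something to establish. The mild response was described in transformed lines, other groups' findings are mixed, and your smaller rise in primary cornea may not trigger it.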